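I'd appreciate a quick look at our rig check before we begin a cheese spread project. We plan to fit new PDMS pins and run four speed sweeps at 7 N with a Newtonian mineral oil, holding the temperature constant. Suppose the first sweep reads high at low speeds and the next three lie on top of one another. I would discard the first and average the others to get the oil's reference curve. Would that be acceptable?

Yes, that is the right treatment. Throwing away a first sweep is a problem when sliding changes the sample and you want its original state. Model processed cheese spreads of casein and palm fat on PDMS are such a case. Their boundary friction peak is lower and narrower after one sweep, so, unless the pins alone are responsible, the intact spread is represented by first sweeps of fresh aliquots.

Your sample is a Newtonian mineral oil. It has no droplets or gel for sliding to break down, and at constant temperature it is the same lubricant on the fourth sweep as on the first. The pins, meanwhile, are new. A high initial reading followed by overlapping curves is ordinary running-in of the contact, and including it would bias your reference upward at low speeds.

Keep the load and temperature fixed, and record in the method that one sweep served to condition the pins. Then discard that sweep, average sweeps two to four at each speed, and use the result as your oil reference.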